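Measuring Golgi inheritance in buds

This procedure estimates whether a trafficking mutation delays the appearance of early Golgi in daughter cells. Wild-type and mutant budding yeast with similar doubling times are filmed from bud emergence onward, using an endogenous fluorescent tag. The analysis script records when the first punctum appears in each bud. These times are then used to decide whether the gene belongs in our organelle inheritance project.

Use a marker outside the impaired pathway, because a depleted marker is detected late and mimics delayed inheritance.

1. Avoid Anp1 and Mnn9 if recycling or glycosylation is affected. Even normally growing mutants may lose them from the Golgi or not tolerate their tagging.
2. Prefer a protein already tagged in the mutant, such as Yol107w in ecm9Δ, because that strain is obtainable.
3. Before timing anything, confirm colocalization with Anp1 in wild type and compare total and punctate fluorescence between strains, since this guidance rests on one mutant.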